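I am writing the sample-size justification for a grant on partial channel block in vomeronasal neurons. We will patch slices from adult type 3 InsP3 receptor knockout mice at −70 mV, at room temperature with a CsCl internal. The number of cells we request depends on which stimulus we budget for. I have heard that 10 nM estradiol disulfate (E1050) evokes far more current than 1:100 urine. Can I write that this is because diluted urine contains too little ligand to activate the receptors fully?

No, that would present a guess as the cause, and the difference remains unexplained. You can state that urine evokes about 3 pA under your conditions, whereas E1050 evokes several hundred in responsive apical neurons. A 20% block of the urine current is under 1 pA. Propose E1050 as your first choice, with block calculated within each cell as 1 − I(drug)/I(control). Responders might take longer to find, so include a pilot measuring their frequency and their repeatability over about five pulses, and set your cell numbers from that.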